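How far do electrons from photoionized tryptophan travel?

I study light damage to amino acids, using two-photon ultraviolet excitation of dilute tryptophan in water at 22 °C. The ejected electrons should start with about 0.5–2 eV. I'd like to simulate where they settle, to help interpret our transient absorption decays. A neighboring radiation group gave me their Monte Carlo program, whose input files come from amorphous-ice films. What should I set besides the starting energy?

Best answer: Change the elastic input. Whatever molecule releases them, your electrons move through liquid water, and ice values let them hold their heading too long. You would predict overly distant electrons and too little recombination with the parent radical. A correction factor tuned to radiolysis will not carry over to your energies.

Obtain liquid-derived mean free paths together with their own differential cross sections. Calculate σ_el = 1/(nλ_el), taking n as 33.4 nm⁻³. Draw polar angles with weight (dσ/dΩ)sin θ and azimuths evenly. If you cannot get the angles, isotropic scattering with the liquid momentum-transfer cross section is the next best choice.

Your energies make extrapolation important. Let elastic scattering keep growing toward zero energy, let vibrational cross sections peak near 1 eV and then drop, and vary both. Distrust classical paths under 0.1–0.2 eV.

Reports on this approach are mixed, so benchmark your version against photoinjection distances below 2.5 eV. Also launch 8–14 eV electrons and look for the radiolysis separation of roughly 7–8 nm root-mean-square, since one match could be accidental.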